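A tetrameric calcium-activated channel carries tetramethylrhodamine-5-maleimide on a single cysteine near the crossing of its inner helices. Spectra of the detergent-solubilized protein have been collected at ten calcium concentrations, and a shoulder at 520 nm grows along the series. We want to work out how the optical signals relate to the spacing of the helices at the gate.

Equating that growth with narrowing could invert the answer. Roughly, stacked-dimer absorbance ∝ P(within reach) × P(aligned, given reach). With short tethers, opening can raise the second factor more than it lowers the first. This explanation is unproven, so assign the shoulder using known states.

Energy transfer needs no stacking. Its rate scales as (R0/R)^6, with R0 near 44 Å, and it depolarizes emission. Increasing separation R therefore raises anisotropy. Measure anisotropy at 0.5 and 0.05 dye per subunit, and infer widening when only the former rises, with lifetimes unchanged across labeling and calcium levels.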